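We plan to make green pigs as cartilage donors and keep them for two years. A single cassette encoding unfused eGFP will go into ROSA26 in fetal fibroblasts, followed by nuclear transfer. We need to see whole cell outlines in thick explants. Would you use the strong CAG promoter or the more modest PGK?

Silencing at an unlucky insertion site is the usual concern, but you have chosen a reliably active locus.

What made me pause is heavy, lifelong expression. When a label includes a protein with a cellular job, an oversupply may do harm too slowly for early checks to reveal. Pigs carrying CAG-driven H2B-eGFP can look normal at birth and develop severe neurodegeneration at three to five months, probably from too much histone fusion. That reporter is better expressed from a heterozygous IRES knock-in in the ACTB 3′ untranslated region.

Your eGFP, however, has no histone attached, so there is no fusion to overload the chromatin, and pigs tolerate free GFP under CAG. Choose CAG for the extra signal in thick tissue, verify the insertion, and clone as usual.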